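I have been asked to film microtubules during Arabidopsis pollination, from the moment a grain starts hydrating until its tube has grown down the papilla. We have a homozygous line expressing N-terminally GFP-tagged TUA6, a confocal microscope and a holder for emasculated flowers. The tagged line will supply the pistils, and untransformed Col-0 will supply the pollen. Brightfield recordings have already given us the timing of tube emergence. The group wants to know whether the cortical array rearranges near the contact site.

The fluorescence comes from the pistil, so the microtubules I will see belong to stigma papillae, which are somatic cells. That settles the marker choice.

I would worry if I had to look inside the pollen. In Arabidopsis grains, tagged tubulins generally give a diffuse glow even where antibodies reveal arrays, and native promoters do not fix it. For that job I would make a moderately expressing LAT52::mCherry-MBD line, using the MAP4 microtubule-binding domain. Here the grain only provides the stimulus, and tagged tubulin normally labels somatic arrays well. Switching to a binding domain would cost months and introduce a risk of bundling.

I will use GFP-TUA6 as planned. Experience with these markers is mixed between labs, so I will first confirm that unpollinated papillae show clear filaments in our line. Then I will take a baseline stack, place one grain and record the cortex beneath it. Unpollinated papillae imaged on the same schedule will show how much the array changes through mounting and illumination alone.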